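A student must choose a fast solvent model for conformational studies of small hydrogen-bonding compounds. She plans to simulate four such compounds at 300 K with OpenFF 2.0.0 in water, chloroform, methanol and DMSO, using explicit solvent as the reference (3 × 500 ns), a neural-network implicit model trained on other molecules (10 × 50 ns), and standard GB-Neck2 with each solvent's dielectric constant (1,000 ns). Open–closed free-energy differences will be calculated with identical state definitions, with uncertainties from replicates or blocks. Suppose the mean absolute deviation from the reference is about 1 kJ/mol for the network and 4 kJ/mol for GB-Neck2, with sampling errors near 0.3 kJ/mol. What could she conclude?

GB-Neck2 was parameterised for water, and changing its dielectric constant does not retune it for chloroform, methanol or DMSO. Some of its error may therefore reflect that tuning. This would matter for a claim about all continuum models, but she is choosing between available tools, and standard GB-Neck2 is what she would actually use.

The 3 kJ/mol gap is about ten times the sampling error, and her compounds were outside the training set. At 300 K, errors of 1 and 4 kJ/mol correspond to factors of roughly 1.5 and 5 in the open-to-closed ratio. She can conclude that the network reproduces explicit solvent better for these systems and is the more accurate choice.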